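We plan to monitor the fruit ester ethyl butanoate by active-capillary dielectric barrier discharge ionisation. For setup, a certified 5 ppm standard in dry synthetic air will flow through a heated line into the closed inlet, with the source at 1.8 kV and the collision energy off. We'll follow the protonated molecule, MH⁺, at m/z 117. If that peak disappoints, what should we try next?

Most people would blame a shortage of sample, but a certified 5 ppm is plenty for this kind of source.

I would look instead at the energetic step that you are trusting to make just one change. Such steps can have enough power left to alter a molecule further, so the intended form dwindles while its relatives multiply. Chemists who join amino esters by heating them with base can get a mixture of stereoisomers, probably because the base also removes protons where it wasn't meant to.

Your discharge is supposed only to add a proton. If it also breaks the ester, 117 will read low, and the pieces will look like contaminants.

That happens to small ketones. In very dry air, ionisation can remain mainly proton transfer, rather than switching to NO⁺ adducts, but the donor is an ion at m/z 29, probably N₂H⁺. It releases enough energy to fragment them almost completely, so full scans resemble collision-induced spectra of MH⁺. For esters this is only a suspicion, so test it.

Scan a blank from m/z 10, looking for 29 with 30 and 32. Then bubble about three quarters of the inlet flow, as clean air, through pure water, add the standard downstream, and wait at least eight minutes. If I'm right, 117 should grow despite the dilution, and colliding it with argon near 20 V should reproduce the main dry peaks. In that case, do your monitoring at that fixed humidity.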